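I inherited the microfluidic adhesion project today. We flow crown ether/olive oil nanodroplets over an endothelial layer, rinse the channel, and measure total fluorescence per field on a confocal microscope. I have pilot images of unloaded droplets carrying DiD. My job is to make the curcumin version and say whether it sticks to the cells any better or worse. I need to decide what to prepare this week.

Most people would keep DiD, since curcumin absorbs nowhere near the red laser. But packed together in droplets, curcumin dims DiD anyway, and I could mistake darker fields for weaker adhesion. Its homologue DiR should hold its brightness, provided our optics reach 750/780 nm.

That expectation has little data behind it, so I will make loaded and unloaded batches for each dye, otherwise identical, and image equal dilutions in cell-free channels at fixed settings. I want background-subtracted loaded intensity divided by unloaded intensity to equal 1 within batch scatter. If neither dye qualifies, I will calibrate each emulsion individually.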